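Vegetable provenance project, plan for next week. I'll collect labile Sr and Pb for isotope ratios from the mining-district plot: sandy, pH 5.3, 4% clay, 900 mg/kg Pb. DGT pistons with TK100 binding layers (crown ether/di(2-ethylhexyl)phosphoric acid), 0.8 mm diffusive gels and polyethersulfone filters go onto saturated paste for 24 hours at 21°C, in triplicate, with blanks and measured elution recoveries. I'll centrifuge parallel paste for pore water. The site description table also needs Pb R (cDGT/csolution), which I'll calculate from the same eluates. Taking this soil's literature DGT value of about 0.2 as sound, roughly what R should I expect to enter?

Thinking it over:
The tempting entry is 0.2, since R mostly describes how quickly the soil resupplies Pb. That transfers only if my piston behaves as the same passive sink, and the literature figure presumably came from Chelex. My gel thickness and deployment time are conventional, so geometry should shift it only modestly. Capacity doesn't worry me either, because even at 900 mg/kg I should collect only micrograms of Pb, which the crown ether holds strongly. Incomplete elution would lower the result, but I am measuring recoveries.

What the binding layer gives back is harder to dismiss. Di(2-ethylhexyl)phosphoric acid is an acidic cation exchanger, releasing two protons for each divalent ion it takes up, and that includes abundant calcium. With around a millimolar of calcium in the pore water, diffusion through the gel could exchange a few micromoles of protons per square centimetre in a day. A stirred test solution would dilute those away, whereas in stagnant paste they enter the very soil I am sampling.

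Could this soil absorb them? The first millimetre holds about 0.15 g per square centimetre, and a sand with 4% clay might buffer 10 to 20 micromoles per gram per pH unit. That is only two or three micromoles per unit, with no carbonate reserve at pH 5.3. A local drop of half a unit to one unit is therefore plausible, enough to raise dissolved Pb severalfold from such a large sorbed pool. My centrifuged paste never meets the binding layer, so the numerator rises while the denominator stays put. Blanks and recoveries would reveal none of this.

I'll expect an apparent R near 1, plausibly 0.5 to 3, and won't treat a value above unity as a mistake. I'm fairly confident it will exceed 0.2, but much less sure by how much, since calcium and buffering are my estimates. I'll label the measured entry as TK100-specific and possibly inflated by local acidification, so nobody reads it as the soil's natural resupply.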